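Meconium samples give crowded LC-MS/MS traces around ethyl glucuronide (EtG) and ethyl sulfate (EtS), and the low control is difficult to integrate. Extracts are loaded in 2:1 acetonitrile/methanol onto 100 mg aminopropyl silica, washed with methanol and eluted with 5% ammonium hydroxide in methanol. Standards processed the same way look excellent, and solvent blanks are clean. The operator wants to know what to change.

The likely cause is the eluent, which releases meconium interferences together with both analytes. Standards cannot expose this fault. Substituting 5% formic acid in methanol will still release impurities with EtG.

Dry the washed cartridge under vacuum for three minutes, then continue with fresh solutions.

1. Collect EtS using 1 mL of 5:95 ammonium hydroxide (25% stock)/acetonitrile. Replacing methanol with acetonitrile keeps EtG and the interferences on the sorbent.
2. Pass 1 mL of 1% formic acid in methanol to waste. This removes interferences without stripping EtG, but is only established after step 1.
3. Discard a 1 mL methanol rinse and dry for three minutes.
4. Collect EtG in another vial using 1 mL of 3% formic acid in methanol.
5. Evaporate each fraction under nitrogen at 50 °C before combining in 100 µL of 0.1% aqueous formic acid. Wet mixing produces ammonium formate, which lowers the signal.

Confirm the repair by analyzing all fractions from spiked meconium. If step 2 loses EtG, reduce its acid strength or volume. Retain matrix-matched calibration, because matrix effects can still exceed ±20%.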